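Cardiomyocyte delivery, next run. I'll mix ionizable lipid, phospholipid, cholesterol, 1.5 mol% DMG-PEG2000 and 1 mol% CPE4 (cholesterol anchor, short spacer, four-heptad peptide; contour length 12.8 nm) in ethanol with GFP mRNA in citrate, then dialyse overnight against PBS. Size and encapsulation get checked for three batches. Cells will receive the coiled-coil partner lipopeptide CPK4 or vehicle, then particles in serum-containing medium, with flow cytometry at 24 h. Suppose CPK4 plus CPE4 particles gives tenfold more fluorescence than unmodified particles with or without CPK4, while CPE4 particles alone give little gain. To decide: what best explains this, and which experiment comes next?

Recognition requires CPE4 to be accessible through the PEG coat. Its 12.8 nm contour length overstates its reach, since four helical heptads span roughly 4 nm, plus the spacer. However, PEG2000 at 1.5 mol% forms a loose layer only roughly 3–4 nm deep, and DMG-PEG sheds in serum. Shielding severe enough to prevent binding would also be hard to reconcile with a tenfold gain requiring both peptides.

CPK4 could make membranes generally more permeable, but that should also help unmodified particles. Likewise, altered size or loading should show up with CPE4 particles alone. Charge does not cancel in these comparisons, because cationic CPK4 could preferentially attract anionic CPE4 particles. Physiological salt and serum weaken simple attraction, though, making it less likely than the designed pairing to explain the whole gain.

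The best explanation is that E4/K4 coiled-coil formation docks particles on cells and increases productive delivery. The next experiment should compare CPE4 with a charge-matched, non-pairing scrambled version, with and without CPK4, using labelled mRNA to measure cell association alongside GFP. Scrambling should remove most of the gain. Whether entry then occurs by fusion or endocytosis is a separate question.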